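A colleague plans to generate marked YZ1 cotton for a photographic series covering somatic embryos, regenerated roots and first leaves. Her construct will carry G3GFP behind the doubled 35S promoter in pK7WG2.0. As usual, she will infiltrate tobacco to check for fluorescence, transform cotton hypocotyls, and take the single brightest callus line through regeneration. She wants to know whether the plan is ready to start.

Replace G3GFP with sfGFP or Clover, and regenerate several independent lines. The reporter swap matters most. In this system G3GFP looks good in tobacco and strong in callus, yet gives pale embryos four months after transformation. The construct would pass both of her checks and then disappoint just as the photography began.

The two recommended proteins stay bright in embryos and remain visible in the resulting plants and their progeny. They do so under the same promoter, so she has no need to change that part of the cassette.

Why G3GFP fades is unresolved, with the variant itself and silencing in certain lines both possible. Whichever protein she uses, one bright callus is too narrow a basis for months of work.

The tobacco step can stay as confirmation that the rebuilt construct makes a fluorescent product. She should choose her final lines after embryos form and photograph leaves while they are young, since both proteins dim in older, chlorophyll-rich tissue. With these changes, she should go ahead.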